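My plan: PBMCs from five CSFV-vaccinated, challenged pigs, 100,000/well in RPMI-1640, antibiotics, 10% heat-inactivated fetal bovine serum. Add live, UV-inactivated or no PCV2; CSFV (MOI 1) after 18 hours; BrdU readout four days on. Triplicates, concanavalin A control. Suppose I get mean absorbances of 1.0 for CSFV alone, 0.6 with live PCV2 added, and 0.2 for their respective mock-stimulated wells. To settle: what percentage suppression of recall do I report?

Report 50% suppression of the background-corrected CSFV recall response.

The mock-stimulated wells measure assay background plus proliferation that occurs without antigen, so each is subtracted from its matching stimulated wells. Recall without PCV2 is 1.0 − 0.2 = 0.8, and recall with live PCV2 is 0.6 − 0.2 = 0.4. Suppression is therefore 100 × (1 − 0.4/0.8) = 50%.

Comparing the raw absorbances would give 40%, but that counts the 0.2 baseline as part of the response. Stimulation indices of 5 and 3 also give 40% for the same reason, and return to 50% once the baseline index of 1 is subtracted. Because both mock values are 0.2, a shift in baseline does not explain the difference.

For the final figure, average the triplicates, calculate suppression separately for each pig, and report the mean with a confidence interval and all five values. That mean may differ slightly from the 50% obtained from group means. Test the corrected responses as pairs, with n = 5.

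Apply the same calculation to the UV-inactivated arm, using its own mock wells, to see whether the effect needs infectious PCV2. Concanavalin A confirms that the cells can proliferate. Neither alters the arithmetic, and the result can be worded as: “Pre-exposure to live PCV2 reduced CSFV-induced BrdU incorporation by 50% after subtraction of matched mock-stimulated controls.”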